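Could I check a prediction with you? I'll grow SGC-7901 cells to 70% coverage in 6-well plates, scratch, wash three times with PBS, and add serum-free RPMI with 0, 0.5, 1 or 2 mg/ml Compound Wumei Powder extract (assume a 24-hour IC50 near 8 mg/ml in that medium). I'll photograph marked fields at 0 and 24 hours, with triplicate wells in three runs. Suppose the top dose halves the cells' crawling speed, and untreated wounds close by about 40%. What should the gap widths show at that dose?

Gap width records how far the cell edges advance, which can reflect division and cell loss as well as crawling. The extract could therefore leave a wider gap without affecting motility. However, your top dose is a quarter of the IC50 in the same medium, suggesting roughly 5–20% less viable-cell signal for ordinary dose-response slopes. Serum-free medium also limits division over 24 hours. If crawling were unaffected, I'd expect that to trim closure from 40% to perhaps 32–38%, well short of halving it. Marked rounding or detachment behind the edge would change that assessment and should be visible in your photographs.

Closure could also hide a speed difference if the controls met early, but at 40% they still have plenty of room, so edge advance should roughly track speed.

At 2 mg/ml, you should see about 20% closure, leaving a gap about 80% of its starting width, compared with 60% in untreated wells. A 500 µm scratch would finish near 400 µm with extract and 300 µm without. Residual division or mild toxicity might move that by a few percentage points, but the treated gap should narrow by about half as much.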